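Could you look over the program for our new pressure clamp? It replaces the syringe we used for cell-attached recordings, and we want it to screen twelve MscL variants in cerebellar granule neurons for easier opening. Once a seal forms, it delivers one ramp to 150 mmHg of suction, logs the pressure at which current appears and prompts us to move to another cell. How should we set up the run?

Program repeated ramps, initially about ten, with recovery between them. However precise the pressure, a fresh patch often gives small, bursting partial responses that make different variants look alike, probably through cytoskeletal restraint. One ramp could miss your hits. Save every trace and, blind to variant and pressure, identify the full responses, which are larger, smoother and end abruptly on release. Rank variants on those thresholds, averaged per cell. List partial thresholds and unconverted patches separately. Support comes only from limited manual recordings, so first check that full thresholds stabilize and match excised patches on your instrument.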